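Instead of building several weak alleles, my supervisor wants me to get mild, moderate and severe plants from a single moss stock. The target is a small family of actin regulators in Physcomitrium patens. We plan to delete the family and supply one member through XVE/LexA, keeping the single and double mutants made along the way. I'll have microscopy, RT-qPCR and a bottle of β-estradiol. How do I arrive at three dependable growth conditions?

The choice of concentrations matters most. My habit would be to climb tenfold from 1 nM, but ROP2 can carry ROP-null moss through nearly its whole recovery below that, with a mere doubling separating some states. My gene may behave likewise, though I'll have to find its own thresholds. Other lines take about 1 µM to turn on fully, so I need both extremes.

First I'll make plates with 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM, adding the DMSO stock once the medium has been autoclaved. Wild type gets a solvent plate and a 1 µM plate.

For starting material, I can borrow one ROP procedure, provided that preculture on 1 nM gives my line usable protoplasts. They spend two days on PRMB before going onto BCDA with inducer. Counting from isolation, I'll measure cell shape, length and the proportion of caulonemata at five days, then shift colonies to matching ammonium-free BCD and look for gametophores at four weeks. Without inducer, the null phenotype has to come back.

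I'll rank the restored features by dose using the plants themselves. Near its detection limit, RT-qPCR can return much the same answer for obviously different colonies. Wherever two low plates differ, I'll try a few doses between them.

Next I'll compare RNA and appearance on the top two plates. If 1 µM brings more of either transcript or rescue, I'll work through the gap from 1 nM to 1 µM. Until then I can't say the line has topped out or doesn't work.

To relate each condition to real mutants, I'll divide transgene transcripts by the whole family's wild-type sum and set the plants beside our singles and doubles. Even heavy induction might not reach that sum. I also mustn't assume that a sickly plant is underexpressing, since ROP at around thirty times normal hampers growth too.

I'll run all six doses before labelling any condition mild, moderate or severe.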